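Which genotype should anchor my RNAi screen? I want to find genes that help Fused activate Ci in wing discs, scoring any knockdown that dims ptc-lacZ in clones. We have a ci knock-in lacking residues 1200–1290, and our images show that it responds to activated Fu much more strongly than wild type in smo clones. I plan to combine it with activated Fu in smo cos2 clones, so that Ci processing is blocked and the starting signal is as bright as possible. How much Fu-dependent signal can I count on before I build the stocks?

Without Cos2, activated Fu strongly stimulates Ci whose Fu sites are intact, but it fails to stimulate, and often inhibits, Ci missing a site cluster. Your deletion removes S1230, so you may have no positive Fu signal to screen against. Its hyperactivity doesn't protect it, because a deletion can relieve inhibition and remove activating sites at once. Cos2 probably helps Fu work through the incomplete set.

Expect wild type to roughly double with Fu in cos2 clones, while yours stays flat or loses a third or more. Knocking down a real Fu helper might then do nothing, or even brighten your clones. Run this pilot first.

1. Map the deletion against all reported Fu sites, including S218, S286/T294, S1230 and S1382, and any dismissed in cultured cells.
2. Make the knock-in the only Ci source, with dose-matched wild type in every background.
3. Measure Fu-independent activity in cos2 clones and in discs lacking Fu kinase activity. Your allele may already be near maximal in the clones.
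4. Image smo clones and smo cos2 clones, each with and without activated Fu. Divide clone ptc-lacZ by border intensity in wild-type discs from the same experiment. Subtract the value without Fu from the value with it, and test two-sided.
5. Compare the border with and without Fu kinase activity before calling the allele unresponsive.
6. Confirm that wild-type Ci rises with Fu in cos2 clones. Stain full-length Ci to check abundance, and score anterior Engrailed, since ptc-lacZ can saturate and Engrailed can repress ci.

Then screen where the Fu effect is clearly positive, most likely your deletion with Cos2 present or wild-type Ci without it.

The evidence for the reversal is limited, relies on membrane-tethered Fu and baselines with unmatched smo, and doesn't establish a cause. Use a point mutant before blaming S1230 itself.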